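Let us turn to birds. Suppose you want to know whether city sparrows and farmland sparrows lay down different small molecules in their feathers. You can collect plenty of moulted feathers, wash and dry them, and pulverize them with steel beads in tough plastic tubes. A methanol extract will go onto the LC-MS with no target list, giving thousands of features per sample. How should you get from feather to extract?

Most of you would open the tube and add the methanol, because that wastes no sample. With hair, we know that this gives more contamination than moving the powder out first, probably because the beads scuff the plastic and the solvent extracts compounds from it. Think about what that does downstream. The blank rises, you filter against the blank, and a real metabolite that overlaps a contaminant can go out with it.

The effect hasn't been established for feathers. But a second tube costs almost nothing and you have material to spare, so you transfer here as well.

Mill the feathers dry. Pour the powder into a clean tube that you have already tared, hold back the beads, and weigh it. Don't chase the residue with a spatula or a rinse. The solvent goes in only after the weighing. Your blanks make the same journey, through the mill and a mock transfer, to reveal whatever background remains.

Finally, each sample will leave a different amount behind, so divide every intensity by the milligrams actually transferred, and compare city with farmland on that scale.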